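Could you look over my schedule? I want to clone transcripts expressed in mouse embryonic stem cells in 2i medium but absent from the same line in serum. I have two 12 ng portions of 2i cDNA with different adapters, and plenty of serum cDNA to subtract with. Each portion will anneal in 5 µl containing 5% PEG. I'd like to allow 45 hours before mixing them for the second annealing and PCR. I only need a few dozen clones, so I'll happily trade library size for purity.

At a constant 5% PEG, you won't get that trade. In suppression subtractive hybridization of embryonic stem cell cDNA, a first step longer than about 18 hours leaves no amplifiable library at that concentration. You can keep your 45 hours if you raise PEG to 15% when you mix the portions.

Only hybrids carrying both adapters amplify efficiently, and they form after mixing. A long first step probably leaves too few single strands to make them, and crowding by PEG would help those scarce strands pair.

Here is the plan.

1. Combine each 12 ng portion of 2i cDNA, your tester, with 420 ng of serum cDNA, your driver. This 35-fold excess works for stem cell material.
2. Denature the two mixtures and anneal them separately for 45 hours at your usual hybridization temperature, in 5% PEG.
3. Pool them without denaturing again, and immediately add PEG to 15%. The volume to add is the pooled volume × (15 − 5)/(stock percentage − 15). If you recover the full 10 µl, use 2.5 µl of 55% stock. If you recover 8 µl, use 2 µl. Mix well, because the stock is viscous.
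4. Anneal for another 24 hours.
5. Amplify with your adapter primers as usual, check enrichment of a known 2i-specific transcript, and clone the products.

This also serves your wish for purity. Enrichment of a transcript absent from the driver improves more than tenfold, although shared transcripts remain at low levels, so confirm the clones you pick against both cultures.

You could stay at 5% throughout by keeping the first step under about 18 hours, but you would get weaker enrichment. Since clean clones are your priority, run the full 45 hours and have the PEG stock ready for pooling.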